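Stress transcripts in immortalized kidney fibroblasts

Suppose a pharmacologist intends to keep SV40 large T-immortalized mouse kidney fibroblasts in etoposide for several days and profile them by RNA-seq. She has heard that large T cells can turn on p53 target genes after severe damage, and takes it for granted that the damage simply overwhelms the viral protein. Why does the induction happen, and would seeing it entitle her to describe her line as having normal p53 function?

The observation is firmer than its explanation. After TRF2 deletion, large T mouse fibroblasts strongly induce Cdkn1a, raise the p53 target set and stop proliferating. Her account is the most plausible one, since a strong damage signal could activate p53 in spite of large T. It is also possible, however, that p53 remains largely inhibited, while other stress pathways raise the transcripts and fused chromosomes stop growth. Rising transcripts would look much the same in both cases.

Sustained etoposide can tentatively be expected to induce these genes too, but the presence of large T settles nothing in either direction. She should confirm the damage, for example by γH2AX staining, and collect RNA while it persists. She should then test for enrichment of the Hallmark p53 set against vehicle-treated cells and inspect Cdkn1a, Mdm2 and Gdf15.

If these stay flat, her p53 questions belong in primary cells. If they rise together, she should stop short of claiming normal p53 function, report that the targets respond, and analyze the line without treating it as p53-null.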